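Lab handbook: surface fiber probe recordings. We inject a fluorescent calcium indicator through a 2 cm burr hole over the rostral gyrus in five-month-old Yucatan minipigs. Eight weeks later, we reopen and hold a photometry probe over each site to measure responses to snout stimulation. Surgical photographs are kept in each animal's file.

1. Inject in the medial half, spacing sites front to back and avoiding the sagittal sinus and its veins. Skull remodeling buries lateral cortex, so evenly spread sites can become unreachable.

2. Position the probe using photographed vessels, because the rim shifts relative to the brain.

3. If a site is missing, follow its vessels, extend the hole laterally and record again. Overlying bone can mimic failed expression.

4. Log site-to-rim distances at both surgeries, because the evidence is qualitative and no safe margin is established.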